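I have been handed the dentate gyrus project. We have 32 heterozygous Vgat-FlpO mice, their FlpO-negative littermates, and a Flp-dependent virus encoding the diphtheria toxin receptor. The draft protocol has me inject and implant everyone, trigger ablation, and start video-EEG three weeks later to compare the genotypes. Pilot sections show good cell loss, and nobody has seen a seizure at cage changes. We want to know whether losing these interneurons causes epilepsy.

Above all, I need to randomize the carriers to ablation or control treatment, with identical surgery, and make that my primary comparison. Injected, implanted Vgat-FlpO heterozygotes can seize without ablation, perhaps half or more in a susceptible colony. Their rates can resemble those seen weeks after ablation, so the draft could credit cell loss with seizures that would have happened anyway. Quiet cage changes and convincing histology cannot exclude that.

The insertion may weaken inhibition, but the evidence is thin, and surgical injury or a colony mutation could contribute. I have to measure our own background.

My controls will be receptor-expressing carriers given saline and reporter-expressing carriers given toxin. I will report noncarriers separately, since a small group cannot establish equivalence.

After two weeks of recovery, I will record at least a week of continuous video-EEG before dosing. At r seizures daily, the chance of seeing none in T days is exp(−rT). At 0.1 daily, a week misses about half of affected mice, and more if seizures cluster, so rare events call for a longer baseline.

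Recording will continue through ablation and for at least four weeks afterward, with each week analyzed separately. The clearest effect may come in the first week and then largely subside, so the draft starts too late.

My estimate will be the mean change in daily seizures in ablated carriers minus the mean change in control carriers. Simply counting affected mice tells me little if many already seize. I will also check that control rates stay stable and whether baseline frequency predicts the response.

If the mice seize at baseline, I can say at most that ablation worsened epilepsy. Either way, I should note that prolonged early seizures may contribute to later ones.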